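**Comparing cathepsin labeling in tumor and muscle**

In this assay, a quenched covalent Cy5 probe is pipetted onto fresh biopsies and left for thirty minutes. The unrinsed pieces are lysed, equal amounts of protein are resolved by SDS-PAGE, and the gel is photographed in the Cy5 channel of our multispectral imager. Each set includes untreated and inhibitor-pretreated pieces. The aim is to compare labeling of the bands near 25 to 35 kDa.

Use ordinary band densitometry. Intact probe needs its own spectral reference when its glow shares pixels with activated probe, as on tissue imaged without washing. Here, electrophoresis has carried the small unreacted probe away from the labeled enzymes, so that mixture is absent from the bands.

1. Choose one unsaturated exposure for all lanes, because clipped pixels understate strong labeling.
2. Draw equal boxes around corresponding bands, staying clear of the dye front, where free probe runs.
3. Subtract an equal area of nearby lane background from each box, since the gel contributes some light of its own.
4. Divide by the lane's total protein stain to correct for uneven loading.
5. Check that the bands are missing from untreated samples and weakened by inhibitor, which ties them to the probe and to enzyme activity.
6. Calculate the tumor-to-muscle ratio for each animal within one gel, so that differences between gels do not enter the comparison.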